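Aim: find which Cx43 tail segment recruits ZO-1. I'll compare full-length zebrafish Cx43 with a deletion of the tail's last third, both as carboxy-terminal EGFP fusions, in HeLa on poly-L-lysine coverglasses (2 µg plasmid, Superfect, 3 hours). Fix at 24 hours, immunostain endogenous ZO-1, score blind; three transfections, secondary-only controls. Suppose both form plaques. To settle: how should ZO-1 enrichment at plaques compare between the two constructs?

Let's start with how ZO-1 holds on. The Cx43 tail is roughly 150 residues long, so our deletion removes about 50, including the terminal PDZ-binding motif. The second PDZ domain of ZO-1 grips those last few residues and needs the free carboxylate on the final one. Without tags, we would expect full-length protein to recruit ZO-1 and the deletion to fail.

Now we draw the fusions. In the full-length construct, that carboxylate has become a peptide bond leading into a linker and about 240 residues of EGFP. One construct therefore lacks the motif, and the other has it capped. Could enough binding survive? The native interaction is modest, roughly micromolar, and cellular ZO-1 is probably submicromolar. Losing the free end plausibly weakens binding a hundredfold or more, and it affects every tagged subunit, so expressing more is unlikely to restore the contrast. Plaques can assemble without ZO-1 binding, so seeing them doesn't reassure us.

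Could untagged subunits rescue recruitment? With six subunits per hexamer, a 10% untagged share would put at least one free tail in roughly half of them. But HeLa cells make little or no Cx43, so we have almost none to mix in, and any rescue would help both constructs. ZO-1 also sits at cell contacts independently of connexin, which will give some incidental overlap in both.

We should therefore expect little or no specific ZO-1 enrichment with either construct, and no clear difference between them. That would not show that the last third is dispensable, because the tag has disabled our positive control. We should compare untagged versions, marking transfected cells with separately expressed EGFP and staining plaques with an antibody to a retained region. Adding a deletion of just the last five residues would test the motif directly. Then we expect ZO-1 at full-length plaques, especially their edges, and its loss with both deletions.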